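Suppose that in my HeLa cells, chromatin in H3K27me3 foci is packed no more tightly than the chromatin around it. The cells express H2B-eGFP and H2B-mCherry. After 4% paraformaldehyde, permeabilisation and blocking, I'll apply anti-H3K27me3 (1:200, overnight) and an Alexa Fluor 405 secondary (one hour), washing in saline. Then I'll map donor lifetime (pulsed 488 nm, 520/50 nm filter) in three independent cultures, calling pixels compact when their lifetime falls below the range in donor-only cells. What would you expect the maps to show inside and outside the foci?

If packing is the same, I'd expect the same donor lifetime inside and outside the foci. H2B-eGFP transfers energy to H2B-mCherry on nearby nucleosomes, so equal packing should give equal quenching within a nucleus.

What could undo that is the stain, since it concentrates a third fluorophore exactly where you're making the comparison. If that dye accepted energy from eGFP, the foci would have shorter lifetimes and look compact without being so. But transfer requires the dye to absorb where eGFP emits. Alexa Fluor 405 absorbs near 400 nm and has essentially no absorption left by 450 nm, whereas eGFP emission peaks near 510 nm. With practically no overlap, even a dense coat of secondary antibody won't act as an acceptor. Nor will the dye's own fluorescence mix appreciably into the decay, because your 488 nm pulses don't excite it.

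Ordinary chromatin gives some FRET, so lifetimes in the two-colour cells should generally sit below the donor-only values, and your threshold may call many pixels compact throughout the nucleus. That applies equally on both sides of a focus boundary.

So the first expectation holds. In all three cultures, the foci should be clear in the 405 channel but should not stand out on the lifetime map, with similar lifetime distributions and about the same fraction of compact pixels as the surrounding chromatin.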